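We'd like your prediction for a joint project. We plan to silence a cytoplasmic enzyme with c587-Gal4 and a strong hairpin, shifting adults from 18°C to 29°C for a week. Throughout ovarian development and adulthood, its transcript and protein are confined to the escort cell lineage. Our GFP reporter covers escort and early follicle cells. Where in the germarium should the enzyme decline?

It should decline in escort cells. Predicting from a reporter can understate a treatment's reach, because seeing a signal may take more activity than producing an effect. That is probably how c587 depletes proteins in cap cells that never look green, even with cool rearing.

For that to happen, though, cap cells must have something to silence. Yours contain neither the transcript nor the enzyme at any stage, so hairpin made there has nothing to remove. You can predict in the usual way, by overlapping the GFP pattern with the gene's expression. Draw the knockdown in escort cells and proceed with your planned schedule.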